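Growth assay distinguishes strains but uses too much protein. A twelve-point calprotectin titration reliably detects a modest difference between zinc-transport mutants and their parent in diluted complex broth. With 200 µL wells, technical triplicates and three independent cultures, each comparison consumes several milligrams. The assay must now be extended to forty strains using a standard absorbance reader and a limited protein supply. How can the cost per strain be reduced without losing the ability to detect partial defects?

Replace the full titration with two informative concentrations plus a no-protein control, and reduce the well volume. Use the existing curves to choose one dose where the parent retains about 80 to 90% of its growth and another near its IC50. The first reveals strong defects, while the second, on the steep part of the curve, is sensitive to partial ones.

Keep the three independent cultures and drop the technical triplicates, since biological replication is what supports the comparison. Half-area 96-well plates at 75 µL work in most standard readers and preserve most of the path length. Forty strains at two doses with three cultures then need 18 mL of protein-containing medium. At an average of 200 µg/mL, that is 3.6 mg, or about 5 to 6 mg with controls and pipetting losses. Ordinary plates at 100 µL cost only a third more and are the better choice if narrow wells impair aeration.

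Share controls across each plate, with four to six parent wells per dose and a known partial-defect mutant. Fill the perimeter with water, match starting densities, and change strain positions between runs. Read every 10 to 15 minutes and compare area under the curve, normalized to each strain's untreated well, because modest defects often appear as delays that an endpoint misses.

First confirm that the parent and the weakest known mutant still separate in the new format. Use one broth batch and one pooled, aliquoted protein stock throughout, since a small change in metal content can move fixed doses out of the useful range. If supply is still tight, dilute the broth further while holding calcium constant, which usually lowers the dose required, and recalibrate. If that narrows the gap, try about 25 µM manganese with no added zinc, since calprotectin also binds manganese and starving both strains of it can hide a zinc defect. This doesn't always help and may raise the dose needed, so check it on that pair first.

Reserve about a quarter of the protein for five- or six-point titrations of borderline or important strains. TPEN can cheaply help rank strains, but should not be used to exclude them, because it enters cells and does not fully mimic calprotectin.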